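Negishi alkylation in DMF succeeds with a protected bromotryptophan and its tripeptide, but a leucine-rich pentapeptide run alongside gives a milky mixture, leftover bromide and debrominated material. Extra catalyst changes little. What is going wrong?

The pentapeptide is most likely aggregating or precipitating, and adding DMSO as a cosolvent is the first fix to try. Leucine-rich sequences often dissolve poorly in DMF, leaving much of the bromide inaccessible, while slow coupling lets debromination compete. The successful parallel reactions largely clear your reagents, and extra catalyst cannot help an undissolved substrate.

To check, stir the peptide alone in DMF at the reaction concentration and temperature. If that stays clear, add zinc bromide, since salts formed during the reaction may trigger precipitation. You can also spin down the milky mixture, dissolve the washed solid in DMSO and look for peptide by LC-MS.

Aim for a clear solution before adding the metals, starting with dry, degassed 3:2 DMF/DMSO. The coupling tolerates DMSO but tends to work best with DMF in the majority, possibly because DMSO coordinates the metals. The best ratio may vary with sequence, so compare 3:2 and 3:1 on 1–2 mg portions, judging by product formed, since debromination also consumes bromide. Sonicate, warm to 40–50 °C and dilute twofold if necessary, keeping the alkylating reagent's concentration unchanged, though warming alone is unlikely to rescue neat DMF. If neither mixture works, try dry NMP or DMF containing about 0.3 M dry LiCl, which disrupts hydrogen bonding between chains.

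If debromination persists in a clear solution, suspect water or residual TFA in that peptide batch. Dry it overnight under vacuum, exchange any TFA salt and increase the organozinc excess. If you use zinc dust in situ, try preforming the reagent and transferring only the supernatant, which avoids reduction by the metal.

Should it remain insoluble, alkylate the tripeptide or amino acid and finish the sequence afterwards. That also avoids a potentially awkward separation from the debrominated peptide.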